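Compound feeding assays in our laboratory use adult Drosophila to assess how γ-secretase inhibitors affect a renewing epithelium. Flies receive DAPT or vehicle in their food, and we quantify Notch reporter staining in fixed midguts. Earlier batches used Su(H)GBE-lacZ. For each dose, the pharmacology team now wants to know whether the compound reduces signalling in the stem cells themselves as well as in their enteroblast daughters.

1. **Run the assay in E(spl)mβ-lacZ flies.** You can only detect inhibition where untreated cells give a signal. Su(H)GBE-lacZ already reads as background in stem cells, making them look unaffected at every dose. The mβ reporter generally reveals their weak resting activity, together with much brighter enteroblasts.

2. **Include a genetic reference for Notch loss.** Combine the reporter with Notch RNAi, Dl-Gal4 and temperature-sensitive Gal80, then transfer adults from 18°C to 29°C for up to a week. Stem cell staining should nearly vanish. Establish this before interpreting any drug effect.

3. **Process reporter-free flies alongside each batch.** They supply the staining background. Match temperature throughout, and reporter dosage among carriers, since either can alter intensity.

4. **Label Delta, DNA and β-galactosidase.** Count small Delta-positive cells as stem cells and their Delta-negative progenitor neighbours as enteroblasts, ideally with an esg GFP marker. Identity must not depend on the readout being inhibited.

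5. **Fix acquisition settings using vehicle guts.** Dim stem cells must be resolved above background for a decrease to show. Add a shorter, cross-calibrated exposure if enteroblasts clip.

6. **Measure within eroded three-dimensional masks.** This limits spillover. Calculate corrected intensity as cell mean minus the median of matching reporter-free cells.

7. **Inspect vehicle stem cells lacking bright neighbours.** They should carry signal too. Blocking Notch removes bright enteroblasts, so reduced spillover could otherwise pass for stem cell inhibition.

8. **Display continuous values by dose and cell type beside the RNAi reference.** Scoring only bright cells would discard the response you want.

9. **Interpret decreases cautiously.** β-galactosidase persists after transcription stops, so brief feeding may show little change. The reporter has only qualitative support, and half the staining need not mean half the activity. Use your vehicle and RNAi groups to check the usable range.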